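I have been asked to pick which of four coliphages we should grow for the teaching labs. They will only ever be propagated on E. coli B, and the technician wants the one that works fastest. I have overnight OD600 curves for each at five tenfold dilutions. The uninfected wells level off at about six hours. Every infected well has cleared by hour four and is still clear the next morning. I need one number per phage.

I will use the conventional virulence index, integrating from infection to the control's entry into stationary phase at six hours.

That endpoint would worry me if I were counting how many strains each phage can suppress. Some phages lyse a culture only after the control has levelled off, so they score as inactive. For that job I would integrate over 0–24 hours and report speed separately. Here, though, every infected well clears at least two hours before the cutoff. There is no late lysis to miss, and rewarding quick killing is just what the technician wants. Adding many hours of clear wells would only squeeze the four scores together.

For each dose, I will calculate v = 1 − AUC(infected)/AUC(control), where AUC is the area under the blank-corrected curve from zero to six hours. Then I will integrate v against log10 of the phage-to-cell ratio and divide by the width of that log range. The phage with the highest index gets my recommendation, provided its lead exceeds the scatter between replicates.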